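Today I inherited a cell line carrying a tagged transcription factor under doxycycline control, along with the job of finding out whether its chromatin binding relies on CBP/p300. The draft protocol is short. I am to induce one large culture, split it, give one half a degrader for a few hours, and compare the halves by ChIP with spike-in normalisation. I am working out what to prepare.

I need equal protein in the two halves, and sharing an induction does not ensure it. Even a short degrader pulse might lift transgene expression enough to disguise a binding defect. The spike-in would leave that error intact.

So I will rehearse the full schedule and quantify the tag in nuclear extracts. If the amounts diverge, I will induce the arms separately, tuning doxycycline in the treated one until its band matches the control. Only then will I do ChIP, blotting that same batch for both the factor and CBP/p300.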